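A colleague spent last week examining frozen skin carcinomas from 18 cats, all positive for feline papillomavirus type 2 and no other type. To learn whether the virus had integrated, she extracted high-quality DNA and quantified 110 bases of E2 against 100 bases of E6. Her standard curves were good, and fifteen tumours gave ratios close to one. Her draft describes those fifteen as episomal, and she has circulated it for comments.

The measurements look sound, but they establish only that 110 bases of E2 are mostly intact. An opening in E1, in either late gene or even elsewhere in E2 could give identical numbers. The draft should say "no E2 disruption detected".

To go further, she should retest with roughly five adjoining amplicons of 1–2 kb running from E1 to the end of L1. Nearly any break there would then separate a primer pair. Each needs a type-specific probe, a separate reaction, longer extension and a standard curve, as does an E6/E7 reference of comparable size.

Each tumour should be judged by its most depleted tile relative to E6/E7. A ratio under 0.1 suggests integration, and 0.1–0.9 suggests a mixture. Those thresholds come from human samples, so she should check how low intact controls read after identical handling.

Junction sequencing of some positives would help distinguish integrants from deleted episomes. Tumours with no low tile remain only presumed episomal, because heavy viral loads and full-length tandem insertions can conceal integration.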